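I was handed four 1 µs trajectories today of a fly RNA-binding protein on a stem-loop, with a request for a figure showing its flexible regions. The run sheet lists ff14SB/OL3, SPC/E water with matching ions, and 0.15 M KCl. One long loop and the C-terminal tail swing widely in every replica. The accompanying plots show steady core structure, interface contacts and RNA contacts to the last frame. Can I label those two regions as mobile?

When would I distrust a swinging loop? With ff19SB/OL3 in polarizable O3P, loops and termini are where the protein can start coming apart, and that damage can pass for extra sampling. In long OPC runs, I would also worry about late loss of the interface or an intricate RNA fold.

These runs used ff14SB/OL3 in SPC/E, which is the fixed-charge setup I would have turned to as a comparison. Neither suspect water is present, and the contacts last throughout. I have no reason to rebuild anything, so I will do the ordinary fluctuation analysis.

I will discard equilibration, align frames on the protein's core backbone, and calculate each Cα atom's RMSF as the square root of its mean squared distance from its average position. I will do that separately for each replica, plot the mean and spread, and color the structure by the mean.

The loop and tail get labeled as mobile. My caption will name the force field and water, since the amplitudes are simulation predictions.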